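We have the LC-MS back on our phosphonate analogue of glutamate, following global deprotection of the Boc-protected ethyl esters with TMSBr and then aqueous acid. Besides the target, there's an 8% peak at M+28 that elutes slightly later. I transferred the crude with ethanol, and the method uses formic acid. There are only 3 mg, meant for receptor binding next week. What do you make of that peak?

It's most likely the carboxylic ethyl ester, formed when the acidic crude met ethanol or left by incomplete hydrolysis. Phosphonate monoester comes next, then N-ethyl amine from the ethyl bromide released during cleavage. Formylation by the eluent is unlikely.

Treat a few micrograms with 0.1 M LiOH for an hour, neutralise and reinject. The carboxylic ester will disappear, whereas phosphonate monoester or an N-ethyl byproduct will survive.

If it disappears, heat the batch in 6 M HCl at 80 °C for a few hours, evaporate, lyophilise from water and recheck. If it survives, try overnight reflux, then HILIC separation if necessary. A peak that outlasts reflux is probably N-ethyl, so try trapping the ethyl bromide with 3-mercaptopropyl silica and triethylamine next time. I'd clear the peak before the assay, as an active impurity could mislead you. Use water for transfers, and measure the stock concentration by quantitative NMR, since weighing 3 mg of hygroscopic salt is unreliable.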